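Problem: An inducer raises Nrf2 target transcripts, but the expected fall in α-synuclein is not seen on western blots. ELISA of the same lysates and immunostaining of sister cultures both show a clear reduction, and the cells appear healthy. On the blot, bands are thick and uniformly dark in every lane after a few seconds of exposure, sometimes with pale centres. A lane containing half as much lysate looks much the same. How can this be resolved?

The blot is almost certainly saturated, and the reduction seen by ELISA and immunostaining is probably real. Pale centres appear where concentrated HRP exhausts the substrate, and a blot that cannot detect a halving of lysate cannot detect the treatment effect either. The remedy is less protein and less antibody.

Run a twofold dilution series of vehicle lysate, from about 20 µg down to 0.6 µg, in duplicate. Probe one set with the secondary antibody diluted five times further than at present and the other twenty times further, which often means 1:20,000 to 1:100,000 from a 1 mg/ml stock. Use a standard ECL substrate instead of a high-sensitivity one, and capture several exposures on a digital imager with the saturation warning on. If the bands are still too strong, dilute the primary a further two- to fivefold. Shortening the exposure alone will not correct substrate depletion.

Choose a load in the middle of the range where halving the lysate halves the background-subtracted signal, then rerun the existing samples. Include 25%, 50% and 100% loads of pooled vehicle lysate on each gel to show that a fall would be measurable. Normalise to a total protein stain, since actin or GAPDH may well be saturated too, and compare at least three independent cultures.

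At lower loads, it helps to know that α-synuclein washes off membranes easily. Use 0.2 µm PVDF and fix it in 0.4% paraformaldehyde in PBS for 30 minutes after transfer, before blocking. Do this from the first titration onwards, because it can increase the signal considerably.

If the linear range remains narrow, switch to near-infrared fluorescent secondaries, or use the ELISA for quantification and the blot to confirm band size. Should a demonstrably linear blot still show no change, compare the antibodies' epitopes, as the assays may be detecting different forms of the protein.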